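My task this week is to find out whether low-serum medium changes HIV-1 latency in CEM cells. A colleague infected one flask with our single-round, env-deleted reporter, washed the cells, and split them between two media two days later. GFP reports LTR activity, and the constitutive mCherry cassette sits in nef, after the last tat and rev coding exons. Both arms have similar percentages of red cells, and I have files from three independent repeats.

I would worry about artificial silence if the cassette lay between the tat/rev coding exons, where it can deplete both proteins. Ours is already downstream, so that cause is absent. Total infection is matched too, so inoculum cannot explain a difference. Evidence on placement is mixed, and comparing tat/rev RNA with the parent is the way to check any backbone, but nothing here calls for redesign. I'll divide red-only cells by all red cells, compare the media within each repeat, and report the mean paired difference with its confidence interval.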